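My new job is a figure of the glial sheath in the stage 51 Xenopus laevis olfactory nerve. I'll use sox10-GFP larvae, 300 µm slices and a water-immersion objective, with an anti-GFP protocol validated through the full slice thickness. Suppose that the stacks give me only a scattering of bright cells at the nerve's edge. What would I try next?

Poor antibody penetration is the obvious worry, but this protocol reaches the whole slice. That leaves my expectation that the reporter is expressed in the structure I want. Amplification can strengthen a signal only where one exists, so cells that don't express a label stay dark however well I stain.

More gain would probably give me the same scattered cells, and I might decide that the sheath hasn't formed. Yet in this nerve sox10-GFP can mark just a few round, superficial cells of unknown identity while vimentin reveals about 300 fusiform cells wrapping the bundles. The discrepancy is unexplained and reports vary, so I need to check it in our animals.

I would therefore change the marker. I'd fill the axons by nasal dextran electroporation, wait about three days, fix for an hour, and stain slices for vimentin at 1:250 for two nights at 4°C. Keeping GFP in its own channel, I'd reslice the stacks and see which label surrounds the axons.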